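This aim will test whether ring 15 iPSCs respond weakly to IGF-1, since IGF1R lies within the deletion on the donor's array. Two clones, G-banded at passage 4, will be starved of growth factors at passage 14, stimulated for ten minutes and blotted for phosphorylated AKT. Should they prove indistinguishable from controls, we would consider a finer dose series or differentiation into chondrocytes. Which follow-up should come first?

Both alternatives take for granted that the cells still carry the defect, although it is on a ring and was last inspected ten passages earlier. Rings can rearrange or be lost during growth, probably as a consequence of sister chromatid exchange. A cell that loses one may duplicate the intact partner, and its descendants can come to dominate in about eight to ten passages.

Here that would restore two copies of IGF1R. You could conclude that one copy suffices for signalling, or spend months making chondrocytes, without having tested one-copy cells at all. This is only a suspicion for your clones, as some rings persist for dozens of passages.

The first follow-up should be to measure copy number in the cultures that were stimulated. Repeating the banding is insufficient, because it samples only dividing cells, and even a ring in every spread may differ greatly from the donor's. Freeze a pellet of each clone on the day of the assay, and run a copy-number array with SNP probes. Two copies across chromosome 15 with heterozygosity lost throughout would indicate isodisomy, while an intermediate value at IGF1R would suggest a mixture. In either case, or if there are new deletions, return to early vials and repeat with matched DNA. Try the dose series once the array confirms the intended genotype.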